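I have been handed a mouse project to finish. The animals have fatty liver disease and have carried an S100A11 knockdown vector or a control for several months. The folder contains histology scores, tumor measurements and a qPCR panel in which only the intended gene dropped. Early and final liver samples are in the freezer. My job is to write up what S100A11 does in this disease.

A quick write-up would credit every difference to S100A11, when these livers might also be short of S100A10. Months of knockdown can lower that protein even though its transcript looks normal. Repeating the test for a few days in cells would not settle it.

So I will start at the freezer. I need blots for both proteins, with antibodies that distinguish them, on roughly eight livers per group at each time. I will normalize for loading, express the values relative to controls and set them beside the mRNA from the same mice. The coupling is thinly documented, so I have to see for myself.

If S100A10 has dropped, any fibrosis improvement may be overstated, and flat tumor counts could conceal protection. I cannot predict the bias for fat, because labs report opposite directions. I would request an S100A10-only knockdown with similar depletion to find out in our model. Subtracting its effect would assume additivity, so attribution needs S100A10 restoration and a second hairpin. Meanwhile, I will write "the knockdown treatment" in every claim.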